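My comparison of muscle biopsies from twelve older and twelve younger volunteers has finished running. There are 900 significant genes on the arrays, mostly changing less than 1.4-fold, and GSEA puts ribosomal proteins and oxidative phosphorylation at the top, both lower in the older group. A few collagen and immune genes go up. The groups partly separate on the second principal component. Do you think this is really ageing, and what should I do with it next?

It's plausible, since lower oxidative phosphorylation with higher collagen and immune expression is typical of older muscle, as are modest changes. However, inactivity and biopsy composition give similar patterns, and ribosomal and respiratory transcripts are so abundant that intensity-dependent bias can shift them together, even after RMA.

Start by highlighting those sets on an MA plot. If they fall below equally bright genes, that favours biology. If everything bright sags, correct each array's summarized values with a lowess curve fitted to one shared set of genes whose ranks barely vary (global rank-invariant set normalization), since fitting all genes can remove real changes, and repeat the analysis. Then check the first two components against RNA quality, batch, sex and activity, and inspect fibre-type, fat and blood markers.

Refit with the few covariates that matter and retest pathways with camera, which allows for correlated genes. Seek whatever survives in GTEx muscle or an independent GEO cohort, and use any spare tissue for citrate synthase activity and collagen staining.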